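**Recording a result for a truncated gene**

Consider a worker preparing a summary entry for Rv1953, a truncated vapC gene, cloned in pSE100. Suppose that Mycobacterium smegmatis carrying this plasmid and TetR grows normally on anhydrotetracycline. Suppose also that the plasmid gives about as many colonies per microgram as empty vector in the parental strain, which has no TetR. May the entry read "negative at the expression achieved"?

It may. Such an entry is premature when induction is its only support, because a gene such as Rv3320c permits growth on inducer while cutting M. smegmatis transformation at least a thousandfold without TetR. Here, however, the parental strain supplies that second test. Dividing the construct's yield by the vector's gives roughly one, so both assays agree. The proposed wording also properly confines the claim to the protein levels reached with this plasmid. Enter Rv1953 as negative at the expression achieved, and cite both assays.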